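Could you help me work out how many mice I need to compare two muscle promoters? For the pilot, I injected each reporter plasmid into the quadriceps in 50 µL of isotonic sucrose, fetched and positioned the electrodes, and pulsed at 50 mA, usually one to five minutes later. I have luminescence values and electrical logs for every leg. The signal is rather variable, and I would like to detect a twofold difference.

Each signal reflects both promoter strength and delivery, and your delivery depends on the clock. Sucrose strengthens a constant-current field by lowering conductance, but even with your volume, that decrease fades about 40% in a minute and completely by five, possibly reversing. One minute can halve expression, matching the difference you seek. Your pilot variance therefore probably includes avoidable timing noise. Repeat it with electrodes mounted and stimulator armed, pulsing straight after each injection. Because evidence on timing is sparse, confirm that current divided by voltage falls below its preinjection value. Calculate group sizes from that repeat.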